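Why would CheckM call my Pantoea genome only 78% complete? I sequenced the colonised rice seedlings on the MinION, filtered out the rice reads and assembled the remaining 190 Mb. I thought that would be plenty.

Most likely, much of that 190 Mb isn't Pantoea. It would give about 40x on a 5 Mb genome, but the reads left after filtering also include missed rice, other seedling microbes and junk.

Map the reads back and check the depth on the Pantoea contigs, along with their total length.

- If depth is below about 15 to 20x and the assembly is fragmented, you need more data. Aim for 40 to 50x of actual Pantoea. Meanwhile, try Flye with --meta, and check that your rice reference includes the chloroplast and mitochondrion.
- If depth is good and the length is around 4.5 to 5 Mb, indel errors are probably breaking CheckM's marker genes, especially with R9 or fast basecalling. Rebasecall with the super-accuracy model, reassemble and polish with the matching Medaka model.
- If depth is good but the genome is short, look for contigs left out during binning, or bacterial reads discarded for brief matches to rice. Refilter against rice and a close Pantoea together, removing only reads that match rice better.

Run CheckM on just the Pantoea contigs and confirm that it chose a sensible marker lineage.

If you do need more sequence, use the original isolate or plate it from crushed seedlings. About 300 to 500 Mb of long reads from a pure culture will usually close the genome.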